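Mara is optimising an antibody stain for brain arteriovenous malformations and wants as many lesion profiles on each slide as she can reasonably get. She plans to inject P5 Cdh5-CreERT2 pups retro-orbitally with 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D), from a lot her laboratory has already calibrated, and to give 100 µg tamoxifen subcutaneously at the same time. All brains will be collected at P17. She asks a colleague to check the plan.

Question 1. When would this dose be excessive?

It would be excessive if she needed a few separate lesions in adults. It produces roughly sixty per brain and reduces survival, whereas about 3×10⁷ GC produces around two.

Question 2. Does that concern apply here?

It does not. She wants plentiful lesions and collects the brains twelve days after injection, so neither wide spacing nor adult survival is required.

Question 3. What should she do?

She should proceed with 1×10⁹ GC and monitor the pups as usual. A lower dose would leave most of her sections without a lesion.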